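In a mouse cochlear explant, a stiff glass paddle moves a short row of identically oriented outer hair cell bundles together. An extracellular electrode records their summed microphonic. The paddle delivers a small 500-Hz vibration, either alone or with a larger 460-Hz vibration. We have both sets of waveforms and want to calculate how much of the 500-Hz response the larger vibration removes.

Begin with what the electrode sums. At 500 Hz, cell k contributes amplitude a_k at phase φ_k, giving

V = Σ a_k exp(iφ_k).

The larger vibration partly saturates transduction and removes a fraction s_k of each contribution. The complex difference is therefore

R = V(alone) − V(both) = Σ s_k a_k exp(iφ_k).

Its size depends on how widely the affected phases spread. In an intact cochlea, a nearby suppressing frequency acts at the test tone's traveling-wave peak. Phase rotates quickly there, so the terms largely cancel at the round window. One would then prefer a suppressor about an octave higher and attribute the result to the suppressor's place.

Here, one stiff paddle moves all the bundles together. No traveling wave separates their phases, so each φ_k is approximately the same φ, and

R ≈ exp(iφ) Σ s_k a_k.

The terms add, and the existing frequencies are suitable. Extract the complex 500-Hz amplitudes over a multiple of 50 ms, which holds whole cycles of both vibrations, and subtract. Then |R| / |V(alone)| gives the amplitude-weighted fraction removed.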